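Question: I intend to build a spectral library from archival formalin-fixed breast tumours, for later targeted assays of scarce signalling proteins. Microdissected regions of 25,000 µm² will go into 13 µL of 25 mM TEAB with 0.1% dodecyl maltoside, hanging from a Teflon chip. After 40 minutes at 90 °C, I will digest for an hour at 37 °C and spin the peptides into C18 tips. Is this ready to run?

Best answer: Nearly. One ingredient comes from protocols written for a different container, and such ingredients need to justify themselves again. An additive helps only while the loss it prevents exceeds the loss it causes, and changing the surface can reverse that balance.

Dodecyl maltoside (DDM) limits adsorption to plastic, but a drop barely touching Teflon probably needs little protection. In these droplets DDM can reduce both peptide and protein identifications, increasingly with dose, for reasons that remain unknown. Your library could come out smaller, and you might abandon targets that were measurable all along.

Make 13 µL of 25 mM TEAB with no DDM your default, and keep the heating and digestion as written. Don't assume that cutting back to 0.02% is enough, because that can slightly raise the share of membrane and extracellular proteins while still lowering the total.

Not every lab sees this penalty, so run a pilot first. Prepare at least five matched regions with DDM and five without, plus reagent and empty-membrane blanks. Search each condition separately so that shared identifications don't hide a difference, and build the library with whichever covers your targets better.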